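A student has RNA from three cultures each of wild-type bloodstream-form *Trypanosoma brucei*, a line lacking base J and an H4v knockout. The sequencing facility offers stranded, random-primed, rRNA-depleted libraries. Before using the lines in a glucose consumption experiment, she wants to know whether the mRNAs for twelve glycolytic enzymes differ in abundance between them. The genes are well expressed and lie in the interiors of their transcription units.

Make one rRNA-depleted library from each culture and carry out an ordinary differential expression analysis.

These strains would need poly(A)-selected libraries as well if the aim were to assess termination from antisense RNA. Depletion recovers roughly 10–100 times more baseline antisense. It reveals the broad increase caused by H4v loss, but that background probably hides the local peaks that poly(A) selection reveals after J loss. This student, however, is measuring abundant sense transcripts. Sense coverage is similar in the two preparations, and stranded counting keeps antisense out of her gene totals.

1. Check RNA integrity, remove genomic DNA, and confirm that the depletion probes suit trypanosome rRNA.
2. Prepare all nine libraries together and distribute the strains evenly across sequencing lanes, so that batch is not confounded with genotype.
3. Align the reads to the reference genome. Verify the strand setting on a few highly expressed genes.
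4. Count sense reads for every annotated gene. Several glycolytic enzymes are encoded by nearly identical tandem copies, so count each such family as a group.
5. Give the complete table of raw counts to a package such as DESeq2. Estimate size factors from all genes, because normalizing to the twelve targets would remove any shift they share.
6. Inspect replicate agreement, then compare each mutant with wild type.
7. Report fold changes, confidence intervals and adjusted P values for the twelve targets, stating that the measurements come from rRNA-depleted RNA. Call a transcript essentially unchanged only if its interval excludes differences large enough to matter for the glucose experiment.

The resulting table describes steady-state abundance of the transcripts she cares about, and a single preparation is sufficient to produce it.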